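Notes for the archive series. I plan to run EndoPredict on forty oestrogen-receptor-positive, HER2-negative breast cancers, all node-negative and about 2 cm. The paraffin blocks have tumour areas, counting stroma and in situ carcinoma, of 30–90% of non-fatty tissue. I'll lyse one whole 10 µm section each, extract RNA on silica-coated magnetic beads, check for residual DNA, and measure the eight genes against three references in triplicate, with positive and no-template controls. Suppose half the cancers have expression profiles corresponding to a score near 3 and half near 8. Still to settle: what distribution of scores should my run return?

The run should return two clusters of about twenty cancers each, one near 3 and one near 8, on either side of the molecular score's risk threshold of 5.

The main thing that could blur this is lysing whole sections with different tumour content, since normal tissue also contributes RNA. However, all blocks meet the assay's usual minimum of 30% tumour area, and carcinoma generally yields more RNA per area than fat or fibrous breast tissue. The three references correct for total input. Admixture may nudge individual scores, but crossing the threshold would take a shift of two or three points, which is unlikely here. That would matter mainly for cancers already close to 5.

The expected split therefore holds, with modest scatter around each value, about half molecular low risk and half high risk. Adding size and negative nodal status gives EPclin values of roughly 2.2–2.5 and 3.6–3.9, depending on whether a tumour exceeds 2 cm. These also fall on opposite sides of the EPclin cutoff of 3.3.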